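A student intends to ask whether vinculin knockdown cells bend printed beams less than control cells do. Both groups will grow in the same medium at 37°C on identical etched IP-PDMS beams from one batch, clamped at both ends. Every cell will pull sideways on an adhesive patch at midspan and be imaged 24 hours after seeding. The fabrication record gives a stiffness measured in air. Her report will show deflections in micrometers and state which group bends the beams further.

Question 1. Does the stiffness in the fabrication record affect her answer?

It does not. The source of a stiffness matters when deflections are converted to absolute forces. Slender etched IP-PDMS beams can measure about six times stiffer in air than in liquid, and models can fall well below the wet value, so forces in nanonewtons call for a calibration in liquid. She is reporting only how far the beams move. No stiffness enters that result, and she has nothing to recalibrate or correct.

Question 2. Why is it fair to compare the deflections directly?

Both groups load identical beams at the same position, in the same direction and medium, after the same time in culture. They therefore share one relation between force and deflection. A harder pull moves the beam further, whatever the slope of that relation and whether or not it is straight. A difference in bending between the groups thus reflects a difference between the cells.

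Question 3. How should she carry out the analysis?

She should first code the image files so that she does not know which group she is measuring. For each beam, she locates the unloaded midpoint from an image taken before seeding, aligning the two images on the anchors. She then measures the midpoint's sideways shift at 24 hours and converts pixels to micrometers. The same inclusion rule, such as one attached cell per beam, applies to both groups.

Next she decodes the files and averages the deflections for each group within each independent culture. Treating cultures as the replicates, she calculates the difference between knockdown and control with its confidence interval. She should then plot the deflections in micrometers and report which group, if either, bends the beams further, just as she planned.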